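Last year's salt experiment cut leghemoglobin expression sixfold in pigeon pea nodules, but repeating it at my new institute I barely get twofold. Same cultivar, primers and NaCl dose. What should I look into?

Look first at your controls, because different water or feed may already be lowering their leghemoglobin. Compare reference-normalized Ct values between years, ideally rerunning old cDNA alongside the new. Lower expression in the controls points to the first two causes below, while higher expression in the salted plants points to the last two.

1. The water, feed or substrate may contain salt or nitrogen. Measure conductivity and nitrate in the water and control drainage, and try deionized water, nitrogen-free feed and washed sand if conductivity is high or nitrate is present. Even 0.5 mM nitrate may lower leghemoglobin mRNA in well-nodulated plants, though pigeon pea's sensitivity is uncertain, so keep some plants on your current feed to check.

2. The nodules may be less active to begin with. Check that they are pink inside, and match last year's rhizobial strain, nodule age and light.

3. The same dose may be causing less stress. Cooler, more humid air, extra calcium or a different watering routine can all soften the effect. Match those conditions and water until drainage conductivity approaches that of the salt solution.

4. The assay may be understating the drop. Run no-RT controls and a second reference gene, and recheck efficiency with the new machine and reagents.

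If you have no old data to compare, run a pilot with local versus deionized water, each with and without salt, using five plants per group and two harvest times. Save leaves for sodium analysis to confirm the exposure.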